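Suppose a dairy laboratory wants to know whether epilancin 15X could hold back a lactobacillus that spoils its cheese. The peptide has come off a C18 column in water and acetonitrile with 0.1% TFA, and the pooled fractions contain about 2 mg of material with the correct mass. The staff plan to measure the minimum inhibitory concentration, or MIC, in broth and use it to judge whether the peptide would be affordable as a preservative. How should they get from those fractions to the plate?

The step that matters most comes before any bacteria are involved. They should freeze-dry the peptide from 2 mM hydrochloric acid at least three times, and only then dissolve it in water.

You might expect ordinary drying to be enough, since trifluoroacetic acid is volatile. The free acid does leave, but trifluoroacetate stays paired with the basic residues, however often you dry from water. That salt of epilancin 15X can look much less potent, even when there is too little trifluoroacetate to affect bacteria directly. Our dairy could reject a useful preservative. Allowing for the counterion's weight won't rescue the measurement, because the counterion is still there. Hydrochloric acid turns it back into volatile TFA and leaves chloride in its place.

So set aside four or five days. First, add enough water for the fractions to freeze well, and lyophilize them. Second, dissolve the solid in 2 mM HCl. One equivalent, in milliliters, is micromoles of peptide times the number of basic groups, divided by two. For our 2 mg, 6 mL supplies roughly two equivalents. Don't reach for much stronger acid, which can damage the dehydroamino acids. Third, freeze the solution in liquid nitrogen and lyophilize overnight to dryness. Then do the acid and drying steps at least twice more.

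Now dissolve the peptide in sterile water and measure its concentration, since you have changed the salt and lost some material. Confirm the intact mass, remembering that showing trifluoroacetate removal takes fluorine NMR or ion chromatography. Prepare twofold dilutions, from 20 to 0.01 µM for a sensitive strain.

How much will the dairy gain? The evidence is limited, and it settles neither the size of the effect nor its mechanism. To find out, they can hold back some untreated peptide and test both salts at equal molarity, with replicates, treating a single twofold difference as ordinary variation.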